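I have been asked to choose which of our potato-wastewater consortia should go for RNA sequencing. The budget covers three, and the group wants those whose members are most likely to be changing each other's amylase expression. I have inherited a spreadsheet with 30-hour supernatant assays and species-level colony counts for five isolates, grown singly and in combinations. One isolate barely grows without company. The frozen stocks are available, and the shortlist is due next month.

My ranking depends on what growth alone would explain. I could scale each isolate's activity per cell to its consortium count, but amylase can plateau with density. An isolate that declines while staying on its plateau would then look induced, and one that flourishes would look repressed. I could spend the whole budget on population shifts. I need activity-versus-density curves for all five, including the vigorous ones.

First I will express the assays as rates, since fractions of starch degraded do not add. Blending monoculture supernatants will show whether rates add after allowing for dilution. If the enzymes act synergistically or destroy each other, this plan stops there.

Next I will grow each isolate alone to final densities bracketing its solo and consortium counts, always with the same starch and a 30-hour harvest. The weak isolate gets graded doses of partners' spent medium, starting around 1:40 to 1:10. A 30 kDa ultrafilter should remove amylases above 50 kDa, though I must verify that the filtrate is inactive. Different donors must give one curve, or density alone does not set output.

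I will fit V(n) = un/(K + n), with density n, plateau u, and half-saturation density K, and compare it with a proportional fit. Support for saturation comes from a narrow range of organisms and conditions, so mine need checking.

Summing the curves at consortium counts gives P. Summing them at solo counts gives S, which I will check against the plain sum of measured monoculture rates. That plain sum may predict just as well, but the curves let me separate the population effect, P − S, from the apparent secretion change, O − P, where O is observed activity.

I will report both, with counting and fitting errors propagated, because they can partly cancel. The shortlist will favor consortia where O − P most clearly differs from zero. Calibration error lands there too, especially for the rescued isolate, so these will only be candidates for regulation.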